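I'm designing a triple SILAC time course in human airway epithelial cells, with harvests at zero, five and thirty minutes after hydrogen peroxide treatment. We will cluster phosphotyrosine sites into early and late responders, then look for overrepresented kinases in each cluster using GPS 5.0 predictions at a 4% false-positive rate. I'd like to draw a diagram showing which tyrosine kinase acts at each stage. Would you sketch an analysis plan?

Keep your clustering, but annotate the clusters twice, at false-positive rates of 15% and 4%. The stricter GPS 5.0 setting increases overlap among the predicted substrates of human tyrosine kinases. Sampling over time does not remove this, because kinases assigned the same sites will inherit the same time profile.

Fix cluster membership first, so that only the predictions differ between runs. At each cutoff, test every kinase in every cluster with Fisher's exact test, using all quantified phosphotyrosines as background, and adjust for multiple testing. Put the two results in adjacent columns, with the sites supporting each hit. Compare those sites across families as well as within them, because the overlap reaches distantly related kinases.

The 15% column will be based on more distinct sets, at the price of more false assignments, so do not treat it as the deciding vote. In your diagram, give a stage a single candidate only if its support is largely its own. Where several kinases rest on the same sites, draw them in one box.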